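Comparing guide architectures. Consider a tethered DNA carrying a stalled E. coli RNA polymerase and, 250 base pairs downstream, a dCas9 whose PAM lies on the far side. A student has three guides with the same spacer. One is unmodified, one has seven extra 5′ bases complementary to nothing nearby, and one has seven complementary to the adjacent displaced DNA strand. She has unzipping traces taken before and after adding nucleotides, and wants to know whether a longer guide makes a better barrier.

Such traces arise because bound proteins change the force needed to unzip DNA, revealing where polymerase finished. To pass dCas9 from this side, polymerase must rezip the bubble, driving the guide off from its 5′ end.

Grouping the two longer guides together would hide opposing effects. The unpaired extension weakens the barrier, probably because a loose end helps the hybrid begin peeling. The complementary extension bridges the bubble and strengthens it. Expect roughly four in ten polymerases to pass a plain guide, more to pass the tailed one, and around one in ten to pass the bridge. Equal starting occupancy does not make them equivalent.

The student should therefore classify guides by pairing and compare each extension separately with the plain guide. She should match chase time and GreB, and correct for templates that lacked a protein or lost one spontaneously. Disappearance of the PAM-distal force dip in most traces supports bridging. Because the tail effect has little direct evidence behind it, she must measure its size for her own extension.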